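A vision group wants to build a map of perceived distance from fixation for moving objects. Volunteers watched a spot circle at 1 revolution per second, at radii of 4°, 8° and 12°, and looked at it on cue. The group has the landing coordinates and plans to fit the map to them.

A spot at radius R and rate f travels at v = 2πRf. Saccades to it fall short even when attention keeps up, with amplitude/radius approximately g = 0.39 + 0.56 exp(−0.010v). A fixed rate therefore shortens outer saccades most, mimicking a compressed perceptual map.

Solving for speed gives v_max = −100 ln[(g − 0.39)/0.56]. Accepting g = 0.85 yields about 20°/s, so f_max = 20/(2πR). Collect new data at no more than 0.8, 0.4 and 0.26 rev/s, respectively, and do not map the remaining undershoot as perception. Linear-speed scaling is tentative, so pilot each radius against stationary spots.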